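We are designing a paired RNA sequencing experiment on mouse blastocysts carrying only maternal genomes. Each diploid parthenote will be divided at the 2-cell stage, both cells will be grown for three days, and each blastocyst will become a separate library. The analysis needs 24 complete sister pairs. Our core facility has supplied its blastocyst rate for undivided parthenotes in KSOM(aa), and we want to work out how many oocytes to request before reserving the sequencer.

The usual calculation squares the facility's rate to get the chance of two blastocysts. That assumes independent sisters and, more seriously, that halves grow like whole embryos. Parthenote halves can mostly fail in KSOM(aa) while undivided parthenotes and fertilized halves develop.

Follow one oocyte instead. It becomes a diploid 2-cell embryo with probability a. Both cells then survive separation with probability s, both form blastocysts with probability q, and both give usable libraries with probability r. Each probability is conditional on the preceding step, so M oocytes yield M × a × s × q × r pairs on average. Hence M = 24/(a × s × q × r).

As q approaches zero, M grows without limit, and no reference group reveals q. Obtain it directly by culturing roughly 25 divided parthenotes per medium from common activation batches, using SAGE 1-Step and at least one other single-step human IVF medium, such as Global. Insert the chosen medium's lower confidence bound before booking. Only one laboratory's experience underlies this warning, and your pilot shows what holds in yours.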